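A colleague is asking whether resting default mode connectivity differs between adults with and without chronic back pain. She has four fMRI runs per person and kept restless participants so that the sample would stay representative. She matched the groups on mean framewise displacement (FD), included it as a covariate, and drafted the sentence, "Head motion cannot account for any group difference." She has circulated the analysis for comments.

That sentence goes too far, because matching shows only that average displacement was similar. Someone who lies still between occasional shifts can have the same mean as someone who jitters constantly, yet their connectivity may be distorted differently.

She should describe each FD trace more fully. For its distribution, take the mean, median, standard deviation, skewness, log maximum, and fitted gamma shape and log scale. For its spectrum, take the wavelet variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. For persistence, take the three Hurst estimates from MATLAB's wfbmesti.

After averaging over runs and standardizing across people, she should run principal component analysis, compare the groups on features and scores, and covary about five components. The crucial check is to regress those from connectivity and test whether the features still predict the residuals, using partial least squares with permutations. She should add components until they do not, then report both the original and fuller models. A surviving difference could still reflect breathing or global signal.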